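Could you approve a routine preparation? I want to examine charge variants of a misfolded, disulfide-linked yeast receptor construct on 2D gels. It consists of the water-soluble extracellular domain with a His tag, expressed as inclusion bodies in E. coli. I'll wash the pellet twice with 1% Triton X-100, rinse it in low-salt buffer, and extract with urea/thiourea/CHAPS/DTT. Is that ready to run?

You are cleaning an aggregate with something that removes lipid, so I first asked whether your protein sits in that lipid. Aggregates embedded in a bilayer can enlarge when it is taken away, probably because their membrane-spanning segments are left to adhere to one another. With single-pass proteins in yeast membranes, a Triton wash can leave most of the target undissolved in the buffer you propose.

That concern applies to membrane-anchored material. Your construct has only the extracellular domain and is deposited in bacterial inclusion bodies, so there is no anchor to uncover. The membrane fragments in your pellet are contaminants, and Triton is the standard way to remove them.

Go ahead as written. Do both washes and the rinse, extract at room temperature, then clarify the sample and add ampholytes for focusing.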